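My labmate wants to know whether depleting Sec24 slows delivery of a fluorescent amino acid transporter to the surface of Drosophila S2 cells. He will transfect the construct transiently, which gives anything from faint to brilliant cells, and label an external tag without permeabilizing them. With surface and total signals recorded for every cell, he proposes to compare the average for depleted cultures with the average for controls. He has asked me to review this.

An overall average can understate a defect concentrated in bright cells. That happens with VSVG after SEC23A knockdown in HeLa cells; whether it happens with his transporter is open, so he should check.

He should keep healthy expressing cells, including the brightest, avoid saturation, and divide surface by total signal after subtracting backgrounds. Next he should set shared bins of total fluorescence and compare depleted with control cells within each, across repeats. I recommend pooling only if the effect is flat over well-sampled bins and overall expression is similar. Otherwise he should report each bin.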